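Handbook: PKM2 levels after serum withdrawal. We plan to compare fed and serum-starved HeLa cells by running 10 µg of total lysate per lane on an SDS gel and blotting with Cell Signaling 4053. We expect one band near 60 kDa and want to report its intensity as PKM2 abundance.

This band arises from antibody binding to total lysate proteins on a membrane. The antibody does capture PKM1 during immunoprecipitation, where knockout lysate is needed before assigning partners, but on ordinary HeLa Westerns PKM1 gives no detectable signal.

1. Load equal protein and blot as usual, since nothing here involves a pulldown.
2. Expose within the linear range, so that intensity tracks amount.
3. Normalize to a total-protein stain to correct for loading.
4. Report the band as PKM2, because the antibody distinguishes the isoforms in this assay.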